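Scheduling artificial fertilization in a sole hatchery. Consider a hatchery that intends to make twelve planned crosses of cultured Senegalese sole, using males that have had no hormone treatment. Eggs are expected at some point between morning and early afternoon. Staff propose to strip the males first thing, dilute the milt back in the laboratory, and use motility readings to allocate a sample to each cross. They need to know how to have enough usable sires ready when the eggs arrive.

A motility reading from sole milt already reflects what happened in the first minutes after stripping. Dry collection with dilution a few minutes later gives lower motility than collection directly into extender, and leaves fewer samples with any swimming sperm after 6 or 24 hours in the cold. The proposed routine therefore risks shrinking the pool of sires before the eggs appear. The probable cause is that concentrated urine triggers the sperm's brief period of swimming prematurely.

The remedy is to have the extender waiting in the syringe. Prepare one 1 ml syringe per male, each containing 200 µl of modified Leibovitz medium, and include reserve males because some yield too little usable milt. Anaesthetize each fish with 60 mg/l MS-222. Massage the testes gently, then press along the sperm ducts towards the pore and draw 50 µl of milt straight into the medium. This gives one part milt to four parts extender. Hold it over ice or at 4°C.

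Urine can rarely be kept out, so it is collected with the milt and the samples are screened afterwards. Mix 1 µl of each with 19 µl of seawater, examine it immediately, and reject those with little or no movement. In samples that show motility, expect about one sperm in three to swim.

The established gains are in motility and storage life. A gain in fertilization rate is untested, and screened milt diluted just after collection still fertilizes well when used fresh. Timing also matters, because motility falls within 6 hours even when milt goes directly into extender.

This hatchery should therefore load its syringes in the morning and hold off stripping the males until the eggs are nearly ready. Staff should then collect directly into the medium, assign screened samples to the twelve crosses, and aim to fertilize within 30 minutes of stripping.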